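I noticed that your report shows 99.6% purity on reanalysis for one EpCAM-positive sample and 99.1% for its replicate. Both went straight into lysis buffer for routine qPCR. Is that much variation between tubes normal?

Yes, that's entirely normal. Both are excellent sorts, and you can see a half-point difference just by running the same tube twice. If you acquired around 1,000 events, it amounts to four versus nine falling outside the gate, which is within counting noise.

Those few events may not even be contaminating cells. Sorted cells often come back slightly dimmer through bleaching or antibody loss, so some near the boundary slip out of the gate. Debris and carryover in the sample line contribute too.

For routine qPCR, the difference in EpCAM-positive content corresponds to less than 0.01 of a cycle, far below the 0.2 cycles or so you might see between technical replicates. It would only matter if you were interpreting a faint signal from a gene expressed very strongly in the negative population.

Go ahead with the extractions, treat the tubes as equivalent replicates, and report both as greater than 99% pure on reanalysis.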